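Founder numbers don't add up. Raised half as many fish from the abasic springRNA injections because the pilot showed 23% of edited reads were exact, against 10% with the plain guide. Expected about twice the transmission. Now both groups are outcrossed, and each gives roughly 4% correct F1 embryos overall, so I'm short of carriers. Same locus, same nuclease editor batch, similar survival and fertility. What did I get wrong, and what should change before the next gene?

Most likely you compared the wrong denominator. The 23% and 10% describe exact insertions among edited reads, whereas transmission follows exact insertions among all alleles. An abasic spacer suppresses scaffold insertions, but in embryos it does not seem to turn them into exact ones, so it mainly shrinks the edited total. If the abasic guide edited 17% of alleles and the plain guide 40%, both would give about 4% correct, so halving the fish would halve your expected founders.

Recalculate the pilot using all aligned reads. If the guides come out similar, that is your explanation. If the abasic guide still leads, the pilot may not have represented the clutches you raised, or a few founders may be skewing the average, so compare transmission fish by fish.

For the next gene:

- Pilot a pegRNA with a homology arm of about 13 nucleotides. For short inserts it can give several times the yield of a springRNA, probably because the arm aligns the second junction.
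- Rank guides by exact reads over total reads in about ten individual embryos each.
- Sequence siblings from the clutches you actually raise.
- Raise 40 to 60 fish, and only reduce that once you have germline data.
- Pay for the abasic guide only if it improves absolute yield.

For now, recross your best transmitters from either group. At 4%, genotyping 200 F1 gives about eight carriers, while a founder transmitting at 15% gives that from about 55. One sequence-verified carrier can establish the line, with half its offspring inheriting the edit, so you probably won't need to reinject.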